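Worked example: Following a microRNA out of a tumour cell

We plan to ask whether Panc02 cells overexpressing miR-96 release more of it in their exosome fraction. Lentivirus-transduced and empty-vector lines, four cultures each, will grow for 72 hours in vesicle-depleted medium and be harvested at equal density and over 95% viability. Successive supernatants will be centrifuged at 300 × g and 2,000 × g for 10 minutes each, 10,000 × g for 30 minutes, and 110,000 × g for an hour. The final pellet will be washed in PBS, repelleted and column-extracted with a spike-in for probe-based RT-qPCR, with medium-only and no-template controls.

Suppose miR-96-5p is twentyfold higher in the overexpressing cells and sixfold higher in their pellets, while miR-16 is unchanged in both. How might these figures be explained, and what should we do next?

My first question is whether cell fragments could supply the signal, since they would carry the cells' twentyfold excess. Starting from no change in vesicle cargo, debris would need to provide roughly a quarter of the control pellet's miR-96 to produce a sixfold rise. High viability and three clearing spins make that unlikely as the sole explanation, and unchanged miR-16 argues against extra breakage. Vesicles would also have to remain unaffected by a large cytoplasmic increase.

Could protein-bound miRNA be pelleting instead? Some may, although washing removes most soluble complexes. That limits how firmly I can name the carrier more than it threatens the comparison.

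I would read these figures as increased miR-96 release into the exosome fraction, most simply because a larger cellular pool supplies more cargo. Steady miR-16 suggests similar overall vesicle output. Sixfold against twentyfold means export rises less than proportionally, with no evidence of preferential sorting. Next I would count particles, check CD9, TSG101 and calnexin, and treat pellets with protease and RNase, with and without detergent. Protection that disappears with detergent would support membrane enclosure and justify testing transfer to recipient cells.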